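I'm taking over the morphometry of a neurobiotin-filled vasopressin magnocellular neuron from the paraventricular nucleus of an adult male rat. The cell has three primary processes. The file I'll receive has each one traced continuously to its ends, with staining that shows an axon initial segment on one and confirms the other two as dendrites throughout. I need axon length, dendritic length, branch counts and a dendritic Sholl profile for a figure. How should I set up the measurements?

The usual approach is to tag one process as the axon and measure the rest as dendrites, and its flaw is that the rest get their identity by default. That matters in these neurons, which can send several axon-like processes from the soma or proximal dendrites. If nobody follows those processes along their whole course, they end up in the dendritic total.

Here, though, nothing gets its identity by default. All three processes are traced to their ends, one has the initial segment, and the other two are confirmed dendrites. One axon and two dendritic trees is the right description, so I can measure in the ordinary way.

1. I'll load the reconstruction with its recorded scale and section thickness, so that distances come out in micrometers.

2. I'll tag the process bearing the initial segment as the axon. Any branches from it are collaterals and belong to the same axonal tree.

3. I'll tag the other two trees as dendrites, giving each its own identifier so that I can report them individually.

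4. I'll sum the three-dimensional segment lengths within each tree, starting at the edge of the soma. Adding the two dendritic sums gives total dendritic length. The axonal sum goes in the table as traced axon length.

5. I'll count branch points and endings for each tree, keeping the axonal and dendritic counts in separate columns.

6. I'll center concentric spheres on the soma at 20 μm intervals, hide the axonal tree, and count dendritic crossings at each radius. Plotting crossings against radius gives the Sholl profile.

7. I'll write a legend that gives the extent of the fill, the staining used to identify the compartments, and whether lengths were corrected for shrinkage.

Then I'll draw the axon in one color and the dendrites in another, and report a cell with one axon and two primary dendrites.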